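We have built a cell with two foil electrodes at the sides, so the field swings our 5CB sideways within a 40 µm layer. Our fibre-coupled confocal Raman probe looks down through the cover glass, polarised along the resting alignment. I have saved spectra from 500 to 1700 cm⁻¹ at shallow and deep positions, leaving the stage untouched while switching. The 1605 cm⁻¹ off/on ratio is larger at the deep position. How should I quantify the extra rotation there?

The detail that matters is that your light reaches the deep position through more liquid crystal that is itself switching. Its refractive index changes, so the focal volume changes even with the stage untouched, and this alone could enlarge the ratio. Your spectra include the polarisation-insensitive 5CB band at 625 cm⁻¹, which experiences the same collection change. Confirm its insensitivity by rotating the polarisation on an untwisted, aligned sample. Then divide each 1605 cm⁻¹ off/on ratio by the matching 625 cm⁻¹ off/on ratio. Claim extra rotation only if the corrected values differ beyond their noise.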